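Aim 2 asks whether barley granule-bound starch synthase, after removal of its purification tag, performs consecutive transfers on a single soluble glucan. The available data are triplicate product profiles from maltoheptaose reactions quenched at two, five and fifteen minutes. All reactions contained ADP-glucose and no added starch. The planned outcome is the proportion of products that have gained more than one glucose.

Interpretation will rest on additional, parallel reactions with maltooctaose and maltotriose. Maltoheptaose is ambiguous because it accumulates just below an apparent transition from distributive to processive elongation, and its first product reacts some three times faster.

Relative rates, k, measured for each length at equal subsaturating molarity, will define the distributive expectation for concentrations: dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Both reactions will be tested against it at matching glucose incorporation. An excess maltooctaose tail, with the outcome extrapolating above zero at zero conversion, will count as indirect support for processivity at that length.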